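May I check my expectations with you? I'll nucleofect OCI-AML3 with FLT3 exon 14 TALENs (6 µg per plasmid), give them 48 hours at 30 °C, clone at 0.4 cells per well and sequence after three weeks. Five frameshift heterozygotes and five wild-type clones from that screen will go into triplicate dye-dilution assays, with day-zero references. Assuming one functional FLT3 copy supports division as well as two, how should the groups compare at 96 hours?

I'd start with what dye dilution relies on. It was developed on lymphocytes, which label uniformly, retain dye and share it evenly between daughters. OCI-AML3 cells vary more in size and cycle asynchronously, so I'd expect a broad, shifting peak without clean generations. That still gives a usable rate against each clone's day-zero reference. With a doubling time of roughly 30 to 40 hours, 96 hours allows about two to three divisions, comfortably within the dye's range.

Could cutting, repair and cloning slow the edited cells regardless of FLT3? The damage response would have to persist for weeks and preferentially affect the heterozygotes. Acute arrest should be long over, and your wild-type clones shared the nucleofection, cold treatment and cloning. A lasting off-target lesion could slow an individual clone, but is unlikely to recur across five independent ones.

I also wonder whether exon 14 edits could activate the receptor, since this region encodes its inhibitory juxtamembrane segment. That generally requires an in-frame change. Your frameshifts should cause transcript decay or truncate the protein before the kinase domain, and OCI-AML3 has no FLT3 internal tandem duplication to complicate the comparison.

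On your assumption, I expect the groups to show essentially the same dye dilution at 96 hours, with overlapping clone-to-clone scatter. Live-cell fluorescence should fall roughly four- to tenfold in both. I'd compare the log2 fall from day zero, averaging the triplicates to give five values per genotype.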